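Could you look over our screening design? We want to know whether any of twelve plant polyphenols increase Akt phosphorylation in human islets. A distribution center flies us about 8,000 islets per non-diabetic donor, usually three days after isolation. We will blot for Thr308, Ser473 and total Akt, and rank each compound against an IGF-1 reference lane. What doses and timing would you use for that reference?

The three days between isolation and arrival are what catch my eye. Human islets that have been cultured and shipped often barely answer IGF-1, even from non-diabetic donors. Part of the reason is persistent mTOR/S6K1 activity, which inhibits the IRS proteins downstream of the receptor. Extra ligand is unlikely to get past that, so build your reference by lowering mTOR activity during stimulation.

1. Let the islets recover overnight at 37°C in CMRL-1066 with 10% serum and about 5 mM glucose. Pick 150 per condition into 1 mL of the same medium, serum included.
2. Prepare vehicle, 100 ng/mL IGF-1, the insulin sensitizer MSDC-0160, and the two together. The combination is your reference. Try the sensitizer at 10, 20 and 50 µM, and leave lithium out because it can block the rescue.
3. After 90 minutes at 37°C, wash cold and sonicate in lysis buffer with phosphatase and protease inhibitors.
4. Within each donor, divide phospho-Akt by total Akt, then by the vehicle ratio. Adopt the lowest dose at which the combination clearly beats both vehicle and IGF-1 at both sites.
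5. Confirm that phospho-S6 (Ser235/236) drops relative to total S6, and reconsider the dose if it does not. LY294002 pretreatment should eliminate the Akt increase by inhibiting PI3K.
6. Run every polyphenol with and without IGF-1. One that works as a sensitizer could otherwise be scored as inactive.

Support for this rescue is thin, and experience varies between groups, so measure its size on your first shipment before committing to the screen. Include a short IGF-1 pulse after serum starvation in that pilot. If ligand by itself proves dependable across your donors, you can use that simpler reference.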